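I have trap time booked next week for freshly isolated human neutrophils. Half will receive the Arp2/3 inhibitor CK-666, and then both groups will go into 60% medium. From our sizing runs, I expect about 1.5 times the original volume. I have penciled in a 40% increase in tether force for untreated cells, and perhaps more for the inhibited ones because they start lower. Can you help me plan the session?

Plan around a force ratio of 1.0 in both groups. Your area ratio is 1.5^(2/3), or about 1.3, while neutrophils store enough membrane to roughly double their surface. Their folds seem to release it at nearly steady tension, and starting low does not make a rise more likely.

Design the session so that a flat result is informative. Measure each cell before and after dilution, include isotonic sham exchanges, and record volumes at matching times. Decide what change matters, perhaps 15%, and use pilot variability to choose enough pairs for the confidence interval to exclude it. The baseline drop with CK-666 will check your sensitivity. At fixed bending rigidity, square the force ratios to obtain apparent tension ratios.

Not every lab sees a plateau, and a brief spike could be missed, so test this prediction on your first day. If you need higher tension, dilute further in stages while checking cell integrity. Should swelling restore polarity without raising force, investigate shape and osmotic effects, using confinement as an independent test.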